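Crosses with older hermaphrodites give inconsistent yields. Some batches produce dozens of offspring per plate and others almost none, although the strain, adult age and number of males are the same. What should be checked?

My best bet is that the mothers differ in reproductive age despite being the same number of days old. Oocyte quality falls steeply after the first few days of adulthood, so small differences in history have large effects. Pick them as late L4s within a two-hour window, keep them at a measured 20°C and constant density, and use stocks that have been clean and well fed for three generations. Once their own sperm runs out, around day 4 or 5, any failed mating also leaves an almost empty plate.

Next, check the males, because old, starved or warm-grown ones mate poorly. Pick L4 males the day before, and use three to five per hermaphrodite. Then look at the plates. A fresh bacterial spot about 5 to 10 mm across keeps the animals together, whereas wide, wet or contaminated lawns reduce mating. Count the males remaining the next morning, and record mothers that bag or rupture, since early losses can look like infertility.

The quickest way to separate these causes is to cross the same batch of males to both old and day 1 hermaphrodites, with about ten single-mother plates of each. Score cross progeny using a paternal fluorescent marker or the presence of sons. If both ages fail, suspect the males or plates. If only the old ones fail, inspect the lawn. Round, brownish unfertilized oocytes suggest too little sperm, shelled eggs that never hatch suggest poor oocytes, and nothing laid means either no mating or a spent or blocked gonad. Staining the males with MitoTracker Red will show whether their sperm reaches the spermathecae.

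If sperm arrives and yields stay low, cross a day or two earlier, or set up two to three times as many mothers. For day 4 crosses, giving the mothers 25 µM FUdR for one day from late L4, then moving them to drug-free plates, can raise yields. The gain is uncertain, so try it beside untreated siblings, and skip it if you study the germline or DNA replication. Where the experiment allows, mate them young and age them afterwards. Keep poor plates for five days before discarding them, and maintain young siblings of any irreplaceable genotype.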